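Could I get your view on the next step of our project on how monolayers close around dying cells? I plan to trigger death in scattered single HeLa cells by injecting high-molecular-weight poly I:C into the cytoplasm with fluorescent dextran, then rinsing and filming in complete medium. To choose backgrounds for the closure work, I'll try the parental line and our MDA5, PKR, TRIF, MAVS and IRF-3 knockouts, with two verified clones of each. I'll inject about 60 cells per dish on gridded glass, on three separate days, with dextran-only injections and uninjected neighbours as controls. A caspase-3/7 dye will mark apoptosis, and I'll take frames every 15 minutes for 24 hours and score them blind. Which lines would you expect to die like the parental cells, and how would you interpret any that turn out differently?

Long cytoplasmic poly I:C makes MDA5, MAVS and IRF-3 the obvious candidates, but their main output is interferon, and they need not control rapid death. The same RNA activates PKR, which shuts down translation. That would hamper a response needing new proteins while draining short-lived survival factors such as cFLIP and Mcl-1. I would therefore expect many parental cells to die within hours, with PKR mattering more than MDA5.

TRIF is the less certain case. It looks like a negative control because its receptor, TLR3, faces the endosomal lumen, which injection bypasses. However, some RNA could reach that compartment through autophagy or uptake of pipette leakage before rinsing. TRIF can engage caspase-8, which cFLIP normally restrains, so PKR may remove the brake while TRIF supplies the trigger. The risk is in dismissing surviving TRIF knockouts as failed injections, or choosing that background on the assumption that it will die.

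The technical explanations are well covered. Dextran confirms delivery, dextran-only injections reveal needle damage, and uninjected neighbours show whether death spreads beyond your targets. Agreement between two clones across three days makes a clonal quirk unlikely, and your films will distinguish delayed death from survival through 24 hours.

Run the panel as planned. I expect the MDA5, MAVS and IRF-3 knockouts to die much like the parental cells, and the PKR and, less confidently, TRIF knockouts to be protected. Protection in both would suggest cooperating pathways, though it would not establish how RNA reaches TLR3. Normal death without TRIF would mean that route is dispensable, while normal death without PKR would suggest another effector, such as RNase L. Protection across MDA5, MAVS and IRF-3 would mean that arm contributes more than I expect. For closure, take forward backgrounds whose injected cells die reliably while their neighbours stay healthy.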